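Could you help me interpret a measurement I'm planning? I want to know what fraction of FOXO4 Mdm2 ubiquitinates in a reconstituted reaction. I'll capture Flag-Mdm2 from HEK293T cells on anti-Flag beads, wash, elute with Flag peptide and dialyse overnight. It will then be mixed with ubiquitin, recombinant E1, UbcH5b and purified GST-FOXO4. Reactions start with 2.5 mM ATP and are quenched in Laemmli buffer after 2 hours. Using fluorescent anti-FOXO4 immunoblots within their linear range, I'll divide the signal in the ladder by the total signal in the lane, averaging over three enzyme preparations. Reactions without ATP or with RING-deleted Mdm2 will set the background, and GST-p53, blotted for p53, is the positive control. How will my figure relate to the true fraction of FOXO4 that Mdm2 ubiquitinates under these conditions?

Let's follow Mdm2 first. It sits through washes and overnight dialysis, where some may lose activity, then ubiquitinates itself once ATP arrives. That could lower the yield, but it is part of the conditions we are measuring, and GST-p53 will expose a dead preparation. It might also bring a deubiquitinase such as USP7 from the cells. That would have to strip FOXO4 at a rate comparable to ligation, which is unlikely for washed carryover competing with charged E2.

Now we follow FOXO4. It collects ubiquitin for two hours, with no proteasome supplied to remove it. Laemmli buffer stops the enzymes, and the isopeptide bonds survive, so the state we load is the state at quenching. Each molecule offers the same FOXO4 epitopes however many ubiquitins it carries. We would undercount if conjugates masked those epitopes or transferred poorly, but a large loss needs heavy modification, which would show as reduced total lane signal against the no-ATP reaction.

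So we should expect the background-corrected figure to approximate the true modified fraction at two hours, perhaps slightly low. We should include the monoubiquitinated band and any high smear, and report it as the fraction of GST-FOXO4 carrying at least one ubiquitin, since the blot doesn't locate the attachment site.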